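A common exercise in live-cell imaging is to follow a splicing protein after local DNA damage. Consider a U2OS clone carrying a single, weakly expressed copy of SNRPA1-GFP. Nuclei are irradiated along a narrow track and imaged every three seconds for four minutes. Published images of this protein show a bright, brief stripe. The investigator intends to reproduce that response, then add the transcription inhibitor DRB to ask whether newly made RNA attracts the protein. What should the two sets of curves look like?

A stripe arises when diffusing molecules encounter sites on damaged chromatin and linger there. Before those sites fill, enrichment is roughly proportional to site abundance × affinity × free fraction. The last term is easily overlooked. A weakly expressed splicing factor may be almost entirely engaged in splicing, whereas overexpression can provide idle molecules.

The natural prediction, a clear stripe that DRB weakens, is therefore likely to be backward for this clone. Expect a nearly flat untreated curve and a detectable stripe after inhibition, which can release the protein from its work. The following procedure tests that expectation.

1. Establish the expression level behind the published images. Compare the clone with transiently transfected cells about two to four times as bright, measuring each nucleus before irradiation.

2. Treat separate dishes of the clone with vehicle, 50 μM DRB or the splicing inhibitor spliceostatin A at 100 nM. Allow about one hour. Day-long treatment can deplete RAD51 and other repair proteins.

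3. Begin imaging immediately after damage. From background-subtracted values, compute R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Recruitment lies above one and exclusion below it. Set the noise threshold from undamaged regions, and check that unfused GFP does not accumulate.

4. Consider all conditions together. Stripes that emerge with higher expression and with each inhibitor suggest limited availability. Release should also quicken photobleaching recovery in undamaged nuclei. Greater mobility with weaker recruitment, at comparable damage, would instead favor transcription-dependent sites.

5. Examine other subunits individually. SF3A3 also belongs to U2, yet it leaves tracks, and does so more strongly after the same inhibitors.

This account is inferred from SNRPA1 in one cell type and remains a hypothesis elsewhere. It should matter less for proteins that are already mostly free. A stripe produced by drugs or overexpression does not establish normal endogenous accumulation, and timing that resembles an R-loop sensor's does not establish R-loop binding.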